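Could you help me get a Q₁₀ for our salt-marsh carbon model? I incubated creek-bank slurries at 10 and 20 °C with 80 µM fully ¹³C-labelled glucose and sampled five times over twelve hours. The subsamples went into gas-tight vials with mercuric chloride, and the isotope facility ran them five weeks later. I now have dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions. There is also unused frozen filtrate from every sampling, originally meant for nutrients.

Your Q₁₀ is the warm rate divided by the cold rate, but validate the vials before fitting either. Even generous mercury doses can leave sediment microbes respiring glucose in storage. Extra ¹³CO₂ in early vials flattens a slope, while in late vials it steepens it, so the errors need not cancel in a ratio.

1. Provided the filtrate was frozen immediately and unpoisoned, measure its labelled and unlabelled glucose by GC-MS against salinity-matched standards.
2. Calculate each vial's excess ¹³C as E = [DIC] × (measured ¹³C atom fraction − natural atom fraction).
3. Compare E with 6 × (initial − remaining labelled glucose). If 70 of your 80 µM remained, the ceiling would be 60 µM. Time-zero E should be about zero.
4. Drop and report vials that overshoot by more than the combined measurement error.
5. Fit the rest against time, correcting for withdrawals, headspace CO₂ and slurry dilution. Divide each slope by the glucose pool's labelled fraction, then take the ratio.

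Small storage errors can pass unnoticed because some consumed glucose becomes biomass or fermentation products. If too few points survive, repeat with immediate analysis before giving the model a Q₁₀.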